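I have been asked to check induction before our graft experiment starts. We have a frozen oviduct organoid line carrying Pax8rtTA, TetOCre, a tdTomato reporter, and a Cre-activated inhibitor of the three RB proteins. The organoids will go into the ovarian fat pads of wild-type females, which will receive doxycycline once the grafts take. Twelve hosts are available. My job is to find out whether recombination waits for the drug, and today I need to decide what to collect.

Normally I would compare the target tissue with and without doxycycline. The weakness of that comparison is that it misses recombination in organs nobody thought to collect. Mice born with Pax8rtTA;TetOCre recombine in thymic epithelium without any drug, even while the oviduct stays clean, and RB family inactivation can then enlarge the thymus until it kills them. If I were validating those mice, I would take the untreated thymus and any other organ the mutation could harm.

My hosts, though, are wild type. Only the grafted cells carry Cre or the conditional allele, so the host thymus has nothing to recombine. Sectioning it for tdTomato would tell me nothing about drug control, and the normal comparison is the right one.

I will check that the thawed organoids are still unlabeled, graft all twelve age-matched hosts, and treat six. Then I will collect every graft on the same day, stain for keratin, and divide labeled epithelial cells by all graft epithelial cells. If only the treated grafts are labeled, we can proceed.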